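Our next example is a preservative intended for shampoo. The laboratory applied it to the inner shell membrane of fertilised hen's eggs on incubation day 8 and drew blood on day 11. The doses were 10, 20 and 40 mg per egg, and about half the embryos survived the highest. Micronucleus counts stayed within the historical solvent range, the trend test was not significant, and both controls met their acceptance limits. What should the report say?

It should say negative. You would hesitate if the embryos had been dying below about 1 mg per egg, because such early toxicity can keep the dose too low to produce micronuclei. That would call for a fresh test with one application on day 9, when embryos may tolerate more. But look at our doses. Survival only fell to half at 40 mg, far above that region. The toxicity also tells us that the preservative reached the embryos, and viability stayed above the required 40%. We accept the result as it stands.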